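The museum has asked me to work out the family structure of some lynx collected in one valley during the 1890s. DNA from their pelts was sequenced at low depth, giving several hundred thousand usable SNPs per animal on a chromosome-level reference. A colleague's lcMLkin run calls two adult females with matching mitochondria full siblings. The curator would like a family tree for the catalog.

Two grown females of one maternal line could just as well be mother and daughter. Only k0, the estimated share of the genome lacking any allele identical by descent, currently says otherwise. Errors in old DNA can resemble unshared sequence, and a high SNP count doesn't guarantee the right cluster. I have no error rate for pelts, so the tree waits until I've seen where these animals match.

I'll sample one allele per site and divide mismatches by overlapping SNPs in 1 Mb windows, scaling by the average for unrelated lynx from the valley. Windows get merged until the scaled standard error is far below 0.25. A level trace at 0.75 indicates mother and daughter, and long plateaus at 0.5, 0.75 and 1 indicate sisters. Any securely known pairs with similar coverage will show me how clear that contrast should be.

If a suitable lynx reference panel permits imputation, I'll also check whether long shared segments cover virtually all the autosomes or only about three quarters. Agreement between these views beats k0, while ambiguity goes into the catalog as unresolved first-degree kinship. A valley population may be inbred, so I'll check runs of homozygosity before trusting those levels.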